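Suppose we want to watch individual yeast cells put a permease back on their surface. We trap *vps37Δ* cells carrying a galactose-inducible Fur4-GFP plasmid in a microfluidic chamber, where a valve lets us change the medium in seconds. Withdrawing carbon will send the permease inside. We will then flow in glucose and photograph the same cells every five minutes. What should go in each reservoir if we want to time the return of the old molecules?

Many of you will want cycloheximide in the last reservoir, since we usually assume that recycling carries on without translation. But in these cells, 0.1 mg/ml at refeeding prevents any detectable return of Fur4-GFP. Nobody knows why. You would film an hour of dim cell outlines and conclude that a strain which recycles cannot do so.

Let the promoter stop synthesis for you. Run galactose for 90 minutes to make the permease, glucose for 20 minutes to switch the gene off, and carbon-free medium for 60 minutes. Now restore glucose and film for an hour, and you will see fluorescence return to the cell edge. In a flask on the same schedule, check that uracil uptake rises. Don't load wild type as a positive control, because it shows no return.

If you later put another protein on this chip, the drug may or may not affect it, so first compare recovery after shutoff in treated and untreated chambers. For today's experiment, keep cycloheximide out of every reservoir.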